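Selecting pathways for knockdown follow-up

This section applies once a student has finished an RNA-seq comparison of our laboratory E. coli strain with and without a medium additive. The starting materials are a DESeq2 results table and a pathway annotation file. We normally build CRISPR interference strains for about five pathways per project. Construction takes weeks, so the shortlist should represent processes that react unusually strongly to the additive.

Bacterial genes differ greatly in how far their expression ranges across conditions. This transcriptional plasticity (TP) contributes to log2 fold changes (LFC), so an unadjusted shortlist favors habitual responders over constrained metabolic and essential pathways.

1. Collect counts from several hundred E. coli samples spanning many conditions. Diversity matters because a narrow collection understates how far genes can move.
2. Exclude genes below 150 bp, apply trimmed mean of M-values normalization, and convert to reads per kilobase per million (RPKM), making libraries comparable.
3. Remove genes unexpressed in over 1% of samples or in the lowest 1% of Shannon diversity, and samples with over 5% of genes unexpressed. Patchy detection distorts variability.
4. Fit the per-gene standard deviation of log2(RPKM + 1) against its mean by LOESS (span 0.7, degree 1). Define TP as the residual plus the average fitted value, which separates variability from abundance.
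5. Retain your genes having TP values and adjusted P < 0.05. Check that TP and |LFC| have a positive Spearman correlation. Without that trend, or enough genes for a stable fit, use ordinary ranking.
6. Fit log10|LFC| against log10(TP) by LOESS (span 0.5, degree 1) within each direction of change. Logarithms restrain extreme values.
7. Score genes as sign(LFC) × (10^e + 10^m), where e is the residual and m is the direction's mean fitted value. This is the decisive step, because it rewards change beyond what plasticity predicts. If |score| still correlates with TP, revisit the span.
8. Run preranked enrichment on descending scores, then on the same genes' LFC. Classify pathways as gained, lost or consistent at adjusted P < 0.1 to see what depends on plasticity.
9. Shortlist consistent and gained pathways, since lost ones may be responding only as much as usual.
10. Record the Wald ranking too, and confirm gains independently before cloning, because pathway-level evidence for the adjustment remains thin.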